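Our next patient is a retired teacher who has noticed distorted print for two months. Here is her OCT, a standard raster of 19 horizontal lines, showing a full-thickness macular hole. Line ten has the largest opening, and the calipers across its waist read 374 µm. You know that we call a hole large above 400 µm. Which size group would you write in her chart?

She probably belongs in the large group. Picture the hole from above as an oval. We want its waist along the long axis, and only about a quarter of the time is that axis near horizontal. Rasters like this consequently fall short by roughly 45 to 50 µm, which puts her near 420. That allowance rests on limited evidence and varies widely between eyes, so chart "374 µm, horizontal raster, probably large." Then check it: center radial scans on the hole, choose the widest meridian, and measure the narrowest gap there.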